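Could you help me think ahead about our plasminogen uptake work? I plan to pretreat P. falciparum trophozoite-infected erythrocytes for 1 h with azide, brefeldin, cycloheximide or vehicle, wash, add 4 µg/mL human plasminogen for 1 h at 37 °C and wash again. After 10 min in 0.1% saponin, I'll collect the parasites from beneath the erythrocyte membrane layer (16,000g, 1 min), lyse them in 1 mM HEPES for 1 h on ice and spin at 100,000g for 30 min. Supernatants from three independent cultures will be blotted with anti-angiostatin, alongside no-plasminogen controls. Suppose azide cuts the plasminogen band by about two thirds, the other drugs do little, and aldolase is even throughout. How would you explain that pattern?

The first thing I'd consider is whether your supernatant really reports internal plasminogen. Saponin perforates erythrocyte membranes without removing them completely, so some will accompany the parasites. The 100,000g spin clears those fragments, although an hour in 1 mM HEPES could first release loosely bound protein, and neither aldolase nor the no-plasminogen lane would reveal that. However, this material must survive your washes, saponin treatment and separation from the membrane layer. To explain your result, it would also have to make up most of the band and be largely abolished by azide pretreatment. Surface binding through lysine residues needs no energy, so that is unlikely. Carryover could more plausibly contribute to the remaining third.

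Azide might also make parasites fragile, so that they leak during isolation. But losing two thirds of the soluble plasminogen that way should take much of the aldolase too, and yours is even.

The washout matters more for how you word the conclusion. Brefeldin and cycloheximide are reversible, so secretion and translation can resume during the uptake hour, making their lack of effect weak evidence. Azide also washes out, and it inhibits catalase and other haem proteins as well as respiration. Since these parasites make most of their ATP by glycolysis, a lasting effect could reflect broader metabolic stress as well as any fall in ATP.

I'd explain the pattern as plasminogen uptake by an azide-sensitive process that depends on the infected cell's metabolism, probably using machinery already in place. Energy-dependent uptake is the likeliest reading, although an ATP measurement would be needed to make that specific claim. Keep brefeldin and cycloheximide present during uptake if you want to exclude a need for ongoing secretion or synthesis, and use a 4 °C incubation to estimate how much of the residual band is simply binding.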